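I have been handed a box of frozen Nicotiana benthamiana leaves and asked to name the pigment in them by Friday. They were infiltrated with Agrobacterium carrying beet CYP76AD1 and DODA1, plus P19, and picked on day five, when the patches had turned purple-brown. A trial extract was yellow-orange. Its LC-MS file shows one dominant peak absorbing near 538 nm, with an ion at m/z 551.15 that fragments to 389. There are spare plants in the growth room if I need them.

The mass tempts me to write betanin, but nobody supplied a glucosyltransferase, so the leaf chose where the sugar went. In this host I should expect mainly gomphrenin I, the 6-O-glucoside of betanidin, whereas betanin is the 5-O-glucoside. A host flavonol glucosyltransferase may be responsible. The evidence is thin and the enzyme unidentified, so I need to verify it.

The existing file cannot do that. Gomphrenin I, betanin and isobetanin share the mass, the glucose loss and nearly the same absorbance. What matters most is retention time against both standards.

1. I will obtain gomphrenin I, isolating it from Gomphrena globosa flowers if necessary, and betanin. Beetroot extract will locate betanin and isobetanin.
2. I will infiltrate spare plants with the two genes, with and without a betanidin or cyclo-DOPA 5-O-glucosyltransferase, and keep uninfiltrated tissue. Proportions vary, so I will sample several leaves on several days.
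3. I will grind the tissue frozen and extract on ice, using 10 microliters per milligram of 50% methanol with 1 mM ascorbic acid and 0.5% formic acid.
4. I will run a C18 column with 2–22% acetonitrile in 0.1% aqueous formic acid over 20 minutes, adjusting until the standards resolve.
5. I will plot m/z 551.1 and 389.1. Any 389 coeluting with 551 is probably a fragment, and free betanidin may be too unstable to see. I will also follow 470 nm and m/z 340.1 for vulgaxanthin I, since a yellow-orange extract can contain both kinds of pigment.
6. I will match retention times, then spike each standard into a separate aliquot. The right one should enlarge the peak without splitting it. The three-gene control should give betanin and essentially no gomphrenin I.

If that is unfinished on Friday, I will report "a betanidin glucoside, probably gomphrenin I, awaiting confirmation."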